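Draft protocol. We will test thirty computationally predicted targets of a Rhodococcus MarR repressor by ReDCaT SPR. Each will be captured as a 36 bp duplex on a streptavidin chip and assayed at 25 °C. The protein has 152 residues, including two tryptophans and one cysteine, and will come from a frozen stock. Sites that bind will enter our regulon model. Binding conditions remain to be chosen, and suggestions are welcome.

Comments. Every verdict here rests on added mass, from a molecule with a group that can bond to its neighbours. When such molecules join up, even incidental contacts can register as convincing hits.

The group in question is the cysteine. With just one per monomer, an oxidized MarR repressor can respond strongly to every probe offered, probably as disulfide-bridged multimers, while its true sites emerge only on reduction. How often this happens is unknown, but you could end up accepting all thirty predictions. I suggest the following.

1. Purify the protein with 1 mM TCEP, without counting on carryover after dilution.
2. From the first run, use 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT for both running and dilution.
3. Inject 10, 100 and 1,000 nM protein, and include an unrelated duplex.
4. If that duplex binds along with everything else, pre-reduce the protein and repeat before altering concentration or salt, or adding competitor.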